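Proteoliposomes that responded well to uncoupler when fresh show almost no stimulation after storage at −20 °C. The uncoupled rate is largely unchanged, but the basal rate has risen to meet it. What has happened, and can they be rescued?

Freezing has almost certainly made the membranes leaky. The unchanged uncoupled rate says the enzyme survived, but the vesicles no longer hold the gradient that restrained it. Slow freezing at −20 °C concentrates salts, can shift the pH (especially in sodium phosphate), and ruptures and fuses bilayers. After weeks of storage, lipid oxidation and hydrolysis may contribute too. First make sure the chamber is free of uncoupler by washing it with ethanol and water, ideally checking with fresh vesicles, because carryover looks identical.

Physical damage is often reversible. Take an aliquot, freeze it in liquid nitrogen and thaw it at room temperature two or three times, then extrude it 11 to 21 times through a 200 nm filter, above the lipid transition temperature. Do this in the buffer you want inside, since the contents will exchange. Brief bath sonication is an alternative for small volumes, though it is less reproducible. Compare both rates afterwards, as some enzyme may be lost on the filter.

If coupling remains poor, add fatty acid-free BSA to the assay at 1 to 2 mg/mL. A fall in the basal rate alone suggests that free fatty acids were carrying protons, and the batch may serve for rough work with BSA present. If neither treatment helps, the lipid is probably oxidised, and I'd reconstitute with fresh stock. Precious enzyme can be recovered by solubilising and repurifying it. For quantitative proton pumping, I'd use rescued material only if its control ratio returns close to the original.

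In future, keep vesicles at 4 °C if you'll use them within a few days. For longer storage, snap-freeze single-use aliquots and hold them at −80 °C or in liquid nitrogen, then extrude after thawing. About 10% sucrose or trehalose on both sides of the membrane also protects them and may make extrusion unnecessary, but test one frozen aliquot before committing a whole batch.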